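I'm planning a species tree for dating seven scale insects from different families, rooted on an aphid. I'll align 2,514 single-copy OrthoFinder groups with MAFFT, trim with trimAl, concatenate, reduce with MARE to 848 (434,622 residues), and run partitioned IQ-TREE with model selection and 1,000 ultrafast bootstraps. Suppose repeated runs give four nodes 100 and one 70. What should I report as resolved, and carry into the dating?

Your signal starts as separate gene histories, some of which will differ from the species history through incomplete lineage sorting. Concatenation merges them, so it can support a wrong branch confidently. That generally requires splits very close together, within roughly a million generations or less for plausible insect population sizes. Branches separating scale insect families are more likely to span millions to tens of millions of years, with at least about one generation a year. I wouldn't expect this to overturn your four strong nodes, although it could contribute to the weak one.

Next, consider what gets left behind. Single-copy selection drops duplicated families, trimAl removes poorly aligned columns, and MARE keeps about a third of the genes for their information content. This mostly discards weak signal, though you should check that MARE kept all eight taxa. Compositional bias and long-branch attraction can survive those filters, particularly with a single outgroup. They matter most where the true signal is slight, and nothing you describe suggests that they dominate the strong nodes.

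Finally, the bootstrap resamples what remains. Eight taxa give five internal branches, so your five values cover the whole tree, with scale insect monophyly assumed by the rooting. Ultrafast bootstrap support usually needs to reach about 95, and 70 from 434,622 positions indicates very little net signal. Getting it repeatedly shows that the search is stable but adds no evidence for that branch.

Report the four nodes at 100 as resolved and the fifth as unresolved. Gene concordance factors and an ASTRAL tree are inexpensive supporting checks, and I expect them to retain those four. Carry those clades into the dating and place your calibrations on them or the root. If the program needs a bifurcating tree, date the best topology and the two alternative arrangements at the weak branch, and report how much the ages move.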